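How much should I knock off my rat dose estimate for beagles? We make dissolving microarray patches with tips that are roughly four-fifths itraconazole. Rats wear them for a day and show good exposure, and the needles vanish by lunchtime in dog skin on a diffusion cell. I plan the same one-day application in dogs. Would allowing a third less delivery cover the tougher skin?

Best answer: No fixed discount is safe, because you could deliver almost nothing. Tips packed with poorly soluble drug may take days to dissolve in living skin, and any still attached come away with the patch. Wet excised skin and thin rat skin can hide this. The evidence is limited and comes from minipigs, so check in your beagles. Compare one, two and three days of wear, examining the needles, assaying leftover drug and following plasma afterward. Adopt the shortest tolerated period that leaves no tips, a stable residue and continuing exposure.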